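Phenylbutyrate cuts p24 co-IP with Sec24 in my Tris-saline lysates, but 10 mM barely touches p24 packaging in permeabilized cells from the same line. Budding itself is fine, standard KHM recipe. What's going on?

I'd suspect the acetate in KHM first. Phenylbutyrate binds weakly to arginines in the Sec24 B site, which can also bind acetate, so an elevenfold excess could mask the drug while still allowing budding. How much this matters in budding is uncertain, so test 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2. Use it for the final cell wash and reaction, and exchange your cytosol or coat into it.

The two assays also differ in how easily they're competed. A co-IP catches a dilute, weak interaction that is readily lost during washes. On a membrane, p24 oligomers present several tails to a concentrated, polymerizing coat, so the same dose can do much less, especially with coat in excess. Titrate cytosol or purified coat down until budding is about half maximal, take an early time point of 10 minutes, and try 10, 20 and 40 mM. Preincubate the coat with drug and keep it present throughout.

Next, check that the drug is equivalent in both buffers. KHM typically has only about 20 mM HEPES, so a stock made from free acid can shift the pH or dissolve incompletely. Tris buffers poorly near neutrality, so acidification could also exaggerate the co-IP effect. Use the same neutralized sodium salt stock and measure both final mixes. If you treated intact cells before permeabilizing, the drug simply washed out and needs adding back.

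The last possibility is that some of your p24 signal isn't COPII-dependent. It cycles through the ERGIC and Golgi, so fragments or COPI vesicles can contribute, particularly with cytosol. Sar1 H79G or the GDP-restricted T39N mutant should largely abolish release. If it doesn't, wash the cells more thoroughly and handle them more gently, or use purified coat.

To separate these quickly, compare budding in KHM and chloride, each with and without drug, including high and low coat and the Sar1 control. Stronger inhibition in chloride implicates acetate, while inhibition only at low coat points to excess coat. You can also repeat the co-IP in KHM plus your usual detergent, where losing the effect implicates the buffer. Match sodium with NaCl, and blot Sec22 and ribophorin to catch general inhibition or ER fragmentation.

If packaging still resists, measure Sec24 binding to immobilized p24 tail in the chloride buffer, since the co-IP could reflect an indirect association.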